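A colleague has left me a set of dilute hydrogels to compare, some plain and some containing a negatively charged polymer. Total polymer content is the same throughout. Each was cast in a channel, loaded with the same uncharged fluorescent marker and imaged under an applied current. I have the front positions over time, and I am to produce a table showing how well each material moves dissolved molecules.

Which molecules is this table meant to describe? A mobility belongs to a gel, a tracer and a medium together, and matching polymer content does not match pores. Over roughly 3 to 70 kDa, a plain gel such as 2% crosslinked gelatin may lose half its apparent mobility, while its anionic counterpart gains half. Dividing one by the other compounds those trends, shifting the comparison about threefold.

My table therefore needs a column for each of several marker sizes, including one near the intended solute. I will fill every cell from at least three channels in the working medium. Each entry will be (v_on − v_off)/(IR/L), where the front speeds come from equally long periods with and without the field, I is current, R is that gel's measured resistance and L is length.

I may merge the between-gel ratios only where the gels' large-to-small mobility quotients are indistinguishable within error. Reports on this behavior are sparse and mixed, so I will plot each material against size and see which way it actually slopes.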